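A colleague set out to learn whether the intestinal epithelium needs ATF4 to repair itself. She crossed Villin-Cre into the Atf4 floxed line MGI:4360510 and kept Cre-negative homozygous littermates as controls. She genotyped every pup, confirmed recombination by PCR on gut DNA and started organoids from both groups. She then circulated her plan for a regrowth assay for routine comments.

Her controls probably lack ATF4 too, which neither PCR would reveal. This allele is reported to be null without Cre because the loxP cassette damages the first splice donor. As that finding comes from a single colony, she should check hers. She should sequence the insertion junctions, then blot thapsigargin-treated organoids from Cre-negative homozygotes and true wild-type littermates. If only the wild types induce ATF4, her planned comparison is between two knockouts, and she needs a validated allele or epithelial knockdown. These checks belong before the first Cre cross.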